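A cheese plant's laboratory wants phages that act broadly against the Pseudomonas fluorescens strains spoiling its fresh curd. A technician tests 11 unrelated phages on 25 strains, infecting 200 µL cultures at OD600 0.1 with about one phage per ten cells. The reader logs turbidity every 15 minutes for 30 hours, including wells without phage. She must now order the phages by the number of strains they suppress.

Set the integration limits to 0 and 24 hours for every pair before scoring anything.

**1. Why should she ignore when the controls stop growing?**

The conventional virulence index ends there, yet certain phages only destroy a culture later. A phage that does this on many spoilage strains would come last in her ranking when it might deserve first place.

**2. How does she turn the areas into a ranking?**

She divides the area with phage by the area for that strain alone. A quotient below 0.8 marks susceptibility, as long as her controls vary by less than that margin. She ranks by the count of susceptible strains. Alongside each hit, she notes when the quotient of accumulated areas first passed below 0.8, which preserves speed as separate information.

**3. How can she tell whether this suits her organism?**

The evidence for late lysis comes from a couple of related P. aeruginosa jumbo phages, so she should also score to the plateau and examine the disagreements. Wells still losing turbidity against controls at 24 hours justify piloting a longer window. Plating dilutions of purified phage helps confirm the hits.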